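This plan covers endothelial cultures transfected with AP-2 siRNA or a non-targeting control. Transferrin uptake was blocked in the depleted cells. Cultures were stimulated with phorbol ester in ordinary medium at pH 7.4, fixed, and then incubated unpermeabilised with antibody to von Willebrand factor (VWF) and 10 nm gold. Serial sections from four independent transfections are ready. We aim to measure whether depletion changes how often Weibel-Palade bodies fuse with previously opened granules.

The conventional analysis compares depleted and control cells directly, and its weakness appears when anti-VWF antibody is present during secretion. The antibody then traps cargo and can interact with treatments that slow release. Actin disruption, for instance, leaves granules open for minutes without extra cumulative fusion, but adding antibody produces a large increase, probably by stalling clathrin-mediated retrieval.

These cultures met the antibody only after fixation, so it could not have affected secretion. We will use the direct comparison, with no additional antibody arms.

A scorer blinded to condition will trace each gold-labelled granule through the sections and record whether its membrane clearly touches another granule. For each culture, we will divide the number with contacts by the total number of fused granules. Fractions are necessary because AP-2 depletion increases granule number.

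We will report the mean depleted-minus-control difference and its confidence interval, treating transfections as paired replicates. An increase will be attributed to depletion and read as consistent with retrieval limiting cumulative fusion, with the qualification that contact only approximates fusion.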